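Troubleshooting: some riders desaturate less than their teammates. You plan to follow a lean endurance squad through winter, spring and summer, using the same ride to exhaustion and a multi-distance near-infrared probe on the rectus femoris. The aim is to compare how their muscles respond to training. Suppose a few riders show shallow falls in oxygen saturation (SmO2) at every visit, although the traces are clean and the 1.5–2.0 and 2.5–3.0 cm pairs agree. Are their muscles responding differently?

Check the fat over the muscle first. In this muscle and this kind of test, expect smaller measured falls under thicker fat, even in a squad whose typical layer is only around 5 mm. The two pairs give similar falls despite that trend, so their agreement cannot clear the reading. Multi-distance processing largely removes a thin absorber that dims all detectors equally, whereas fat forms part of the tissue that both pairs sample.

Work through the following steps.

1. Define the probe position from anatomical landmarks so that you can find it all season.

2. At every visit, measure fat at that position in every rider. Skinfold calipers will do. Include the leanest riders, because the comparison needs the whole range.

3. Keep the protocol fixed, and take the fall as the light-pedalling value minus the value at exhaustion, using all separations together.

4. For each testing round, graph the riders' falls against their thicknesses and fit a line. Compare teammates of the same sex and similar fitness where you can, as those factors and the workload reached may produce real differences that accompany thickness.

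5. If the line slopes downward, first try matching riders for thickness or including it as a covariate. Check whether the shallow responders still stand apart.

6. If the line is level, look at its confidence interval, and take comfort only from a narrow one.

If the instrument reports total hemoglobin (oxygenated plus deoxygenated) for each pair, you can also compare those values to look for layering. In lean athletes, expect roughly a sixth more at the longer pair, even with matching SmO2. That pair samples deeper, and muscle holds more hemoglobin than fat. The excess suggests layered tissue but does not tell you whether, or by how much, a fall is blunted.

Enter thickness beside every fall in the season's records, and read the two together before changing anyone's training.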